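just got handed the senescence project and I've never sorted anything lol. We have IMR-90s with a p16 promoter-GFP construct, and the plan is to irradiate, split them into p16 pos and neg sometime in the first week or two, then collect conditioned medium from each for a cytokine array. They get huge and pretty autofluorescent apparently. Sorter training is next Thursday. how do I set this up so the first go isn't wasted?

Make the first go a pilot, aiming to sort around day 10 to 14, since p16 rises late. Your most important control is irradiated IMR-90s without the reporter, because senescent autofluorescence can easily pass for GFP.

1. Ask the core now whether you can bring cells on Thursday, and request a 130 µm nozzle at low pressure (100 µm is the fallback). If you irradiate now, training can double as an early look at the signal.
2. Give 10 Gy to early-passage reporter and parental cells at roughly 50 to 60% confluence, and keep unirradiated cultures of both. Start with two or three T175s of reporter cells, as they'll stop dividing and you may lose half in sorting.
3. Detach gently, resuspend at about 1 million per ml in PBS with 2% serum and 1 mM EDTA, and strain through 70 µm mesh. Add DAPI to exclude dead cells.
4. Keep scatter gates generous so that you don't lose the huge cells. Plot GFP against a neighbouring channel such as PE, where autofluorescence runs diagonally, and set the gate using irradiated parental cells. Leave a gap between positive and negative gates, and match them for size where possible.
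5. Collect into complete medium and replate equal numbers, around 50,000 per well in a 24-well plate. Include unirradiated cells put through the sorter too.
6. Allow 48 to 72 hours for recovery, wash well, and condition in 300 to 400 µl of serum-free or 0.2% serum medium for 24 hours. Check your array's volume requirement, and pool wells if needed.
7. Spin the medium, freeze aliquots at −80°C with a medium-only blank, and count the cells for normalisation.

Before using an array, confirm p16 enrichment by qPCR or staining and try an IL-6 ELISA. Some reporters trail the protein as it switches on, though yours may not, so stain the negative fraction for p16 on the day you sort. If many are positive, sort later or treat that fraction as mixed. Recheck GFP at collection, since negatives may turn positive. Similar secretion from both fractions wouldn't mean the sort failed, because irradiated p16-negative cells can also be senescent and secrete cytokines.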